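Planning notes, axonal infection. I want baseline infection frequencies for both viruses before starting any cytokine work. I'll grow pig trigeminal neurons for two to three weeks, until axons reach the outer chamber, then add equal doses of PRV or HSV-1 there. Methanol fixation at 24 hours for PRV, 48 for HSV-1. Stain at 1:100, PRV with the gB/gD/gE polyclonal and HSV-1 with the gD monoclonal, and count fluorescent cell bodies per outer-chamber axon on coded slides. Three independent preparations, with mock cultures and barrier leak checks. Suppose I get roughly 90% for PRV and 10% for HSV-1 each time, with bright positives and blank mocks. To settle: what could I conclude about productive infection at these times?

The obvious reading is that PRV entering through axons establishes productive infection in most connected neurons by 24 hours, whereas HSV-1 does so in only a small minority, even with twice the time. These glycoproteins accumulate during lytic replication, so a brightly stained cell body is a reasonable marker. Leak checks support the axonal route, and coded slides and three preparations make counting bias or an odd culture unlikely.

Could the antibodies create the gap? The polyclonal recognises three proteins and the monoclonal only one epitope, so PRV could give more signal per cell. But to turn a true 90% into 10%, the monoclonal would have to miss eight of every nine productively infected neurons. That would require staining close to the detection limit, and I would expect faint cells grading into background. Bright positives against blank mocks would show that the epitope survives methanol and that 1:100 works. Also, gD is abundant in productive infection, and 48 hours is ample time to accumulate it. A sensitivity difference might move a few borderline cells, but it would not plausibly produce a ninefold gap.

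The straightforward reading holds. At this dose, productive infection, scored by glycoprotein expression, is roughly 90% for PRV at 24 hours and 10% for HSV-1 at 48 hours, and I can use those as baselines for the cytokine work.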